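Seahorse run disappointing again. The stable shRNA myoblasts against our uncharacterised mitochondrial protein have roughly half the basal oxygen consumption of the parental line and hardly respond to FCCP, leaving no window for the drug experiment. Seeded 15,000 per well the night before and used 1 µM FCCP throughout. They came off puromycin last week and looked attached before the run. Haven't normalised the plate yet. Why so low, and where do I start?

My first bet is fewer cells in the knockdown wells, possibly with an unsuitable FCCP dose. Cell number could explain the halved basal rate, but wouldn't by itself remove the FCCP response unless the signal is near background.

1. Normalise first. If you still have the plate, count Hoechst-stained nuclei or measure protein, and look for bare patches where mixing lifted cells. Also subtract the rotenone/antimycin rate and compare maximal to basal ratios, which are largely independent of cell number.
2. Titrate FCCP and density in both lines, because too little and too much FCCP both give a flat response. Try 10,000, 20,000 and 30,000 cells, assuming a 96-well plate, with 0.25 to 3 µM fresh FCCP. A brief rise followed by a fall suggests overdose. Use pH 7.4 medium with 10 mM glucose, 1 mM pyruvate and 2 mM glutamine, and include wells without oligomycin, which can depress the maximum. If the parentals also responded poorly, suspect the FCCP stock or medium.
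3. The defect may be real, which is quite plausible for a mitochondrial protein. Low respiration per cell at the best FCCP dose, with increased acidification, would support that. Confirm that the knockdown has held, blot for respiratory chain subunits, and reproduce it with a second hairpin or rescue it.
4. The lines may differ through selection or culture history. Use a non-targeting shRNA line at matched passage, and keep stocks subconfluent, since differentiation changes respiration. Residual puromycin is unlikely to matter after a week.

Make the titration your next run, and let the plate sit for an hour at room temperature after seeding for a more even monolayer.

If the knockdown still has no spare capacity, that is your phenotype. A drug expected to rescue respiration can be tested as things stand, while an inhibitor will need a weaker or inducible knockdown to give you a window.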